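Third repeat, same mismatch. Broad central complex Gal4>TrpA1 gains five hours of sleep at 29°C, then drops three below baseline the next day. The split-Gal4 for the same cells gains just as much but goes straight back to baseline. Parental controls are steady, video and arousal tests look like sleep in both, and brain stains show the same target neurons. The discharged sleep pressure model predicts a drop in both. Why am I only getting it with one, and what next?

My best bet is that the drop comes from extra cells in the broad driver, probably in the ventral nerve cord. Brain stains, parental controls, video and arousal tests can't exclude that, and the split shows that five extra hours of sleep needn't produce a drop. I'd consider these explanations, in order:

1. Brain neurons induce the sleep, while extra cells cause the drop, perhaps through lasting arousal or hunger. Test the cord's role with tsh-Gal80, which represses Gal4 there, provided your target cells don't express tsh. Stain brains and cords with and without it at identical settings, confirming that cord signal goes and the target stays. Check peripheral expression in both lines too. Alternatively, remove the shared neurons with a target-specific LexA driving Gal80. A drop that survives without the sleep gain would be strong evidence against discharge.
2. The drivers activate the same cells differently. Sleep gain can saturate while stronger activation leaves those neurons less excitable afterwards. Try the broad line at 27, 28 and 29°C, and the split up to 31°C. If the split develops a drop at equal sleep gain, this becomes the favorite.
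3. Only the broad line's sleep discharges pressure. Video and arousal tests establish a sleep-like state, but not that it is restorative. Deprive both lines for 12 hours overnight, activate for six hours from lights on, then cool and measure the remaining rebound. Include deprived unheated flies, undeprived heated flies and parental controls. Discharge should shrink the rebound, though extra cells could mimic that.

Before crossing anything, replot recovery in 30-minute bins with waking activity. Hyperactivity would hint at arousal or hunger, while longer sleep latency with normal activity would fit reduced pressure. This also catches a brief dip in the split that daily totals hide.

Next I'd run the broad line and parental controls together, with and without tsh-Gal80, using your original sex and lighting, about 32 flies per group and three recovery days. Subtract the controls' change from baseline, then test whether Gal80 alters the gain and the drop separately. A comparable gain with no drop means the drop needs tsh-expressing cells, so don't call it homeostatic rebound. If both vanish, neither can be assigned to the broad line's brain target alone. If both persist, homeostasis remains possible, so move to the temperature series and deprivation test.

If subtraction is impractical, try a second independent split. Should that also return straight to baseline, I'd stop treating the broad line's drop as evidence that these cells discharge sleep pressure.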